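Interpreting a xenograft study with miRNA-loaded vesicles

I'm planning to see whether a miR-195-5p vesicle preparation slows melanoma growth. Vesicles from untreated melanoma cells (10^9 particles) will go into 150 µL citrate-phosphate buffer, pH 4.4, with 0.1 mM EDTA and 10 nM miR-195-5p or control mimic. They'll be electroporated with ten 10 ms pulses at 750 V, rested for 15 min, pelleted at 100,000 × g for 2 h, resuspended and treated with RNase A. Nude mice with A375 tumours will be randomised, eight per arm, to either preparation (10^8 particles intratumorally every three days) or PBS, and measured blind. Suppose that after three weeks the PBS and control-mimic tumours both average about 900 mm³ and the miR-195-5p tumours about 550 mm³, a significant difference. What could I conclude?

Let's draw the three arms and see what separates them. Both vesicle preparations go through the same acid buffer, pulses, spin and RNase, and differ only in the RNA sequence. PBS tells us what injection alone does.

We might worry that the pulses fuse, aggregate or fragment the vesicles. They may well, but to explain 550 against 900 mm³, that damage would have to inhibit growth and occur selectively with one sequence. Two similar short RNAs at 10 nM are very unlikely to alter the particles differently, and the equally pulsed control preparation matches PBS. Altered size would matter for describing the particles as native, but it doesn't explain our difference.

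Next we ask where the RNA sits. Electroporation can precipitate RNA with metal released from the electrodes, and those precipitates pellet like loaded vesicles. Here citrate and EDTA work against that, and RNase reduces exposed RNA, although it digests duplexes incompletely. We also started with only 1.5 pmol, so each injection holds at most about 0.15 pmol, and probably far less. We therefore shouldn't assume efficient encapsulation. Still, whether the active RNA is inside the vesicles or associated with them, it belongs to the preparation we set out to test. A claim about encapsulated delivery would need RNA measurements after RNase with and without detergent, plus a vesicle-free preparation processed identically.

We can conclude that intratumoral treatment with this miR-195-5p vesicle preparation slowed A375 xenograft growth, leaving tumours about 40% smaller at three weeks, and that the effect depended on the mimic used, since the control preparation had no detectable effect. That answers our question for this model and route. It doesn't yet establish which targets are responsible, whether the vesicles are necessary, or whether systemic dosing would work.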